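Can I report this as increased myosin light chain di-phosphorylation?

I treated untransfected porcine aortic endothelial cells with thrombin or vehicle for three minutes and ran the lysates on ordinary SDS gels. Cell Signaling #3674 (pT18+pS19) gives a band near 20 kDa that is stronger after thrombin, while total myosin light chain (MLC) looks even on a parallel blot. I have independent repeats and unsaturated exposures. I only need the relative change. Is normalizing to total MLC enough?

The usual approach is to read the normalized #3674 signal as di-phosphorylation, and its weakness is that the antibody also detects the S19A mutant phosphorylated only at T18. That matters when you blot phosphorylation-site mutants, where a band can come from a protein with just one phosphate.

Your cells are untransfected, so they contain only native MLC. In such lysates, mono-phosphorylated MLC mostly carries pS19, and the antibody recognizes the di-phosphorylated form. Your reading is sound, and you can use the blots you have.

Subtract local background from each band, then divide the #3674 density by the total-MLC density for the same sample. Divide each thrombin ratio by its matched vehicle ratio, provided the vehicle band is measurably above background. Plot the fold change for each independent repeat, and describe the result as increased T18/S19 di-phosphorylation.

This gives the relative change you asked for. You would need to separate the forms, for example on a Phos-tag gel, only if you later wanted the fraction of all MLC carrying two phosphates.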